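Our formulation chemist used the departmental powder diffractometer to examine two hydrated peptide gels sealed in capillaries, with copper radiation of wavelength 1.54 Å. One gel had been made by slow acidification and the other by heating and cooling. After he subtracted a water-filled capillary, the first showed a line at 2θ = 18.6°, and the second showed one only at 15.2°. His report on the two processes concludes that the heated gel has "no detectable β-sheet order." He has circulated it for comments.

Most people would first count for longer near 18.6° and, finding nothing, accept his conclusion. Better counting cannot recover a reflection that the packing does not produce. On a diffractometer, just as in solution WAXS, the pattern belongs to the lattice as a whole, and β-strands in an oblique arrangement can sit 4.8 Å apart with no line to show for it.

I would ask him to begin with the spacings. Since q = 4π sin θ/λ, with θ half the recorded angle, d = 2π/q gives about 4.8 and 5.8 Å. The gels are evidently packed differently. The second spacing could be the repeat between stacked sheets, and he should not dismiss this because he expects 8–12 Å.

Next comes the most important test, an amide I infrared spectrum. He should remove trifluoroacetate and make the gels in D₂O with the same thermal history, concentration, acidity and counterion. Their age must match too, as gels can reorganize within days. An intense, narrow band around 1620 cm⁻¹ points to β-sheets, whether or not a disordered contribution appears around 1650 cm⁻¹.

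He should then check for fibrils using cryo-EM and small-angle scattering. Fitting an elliptical cylinder gives semiaxes a and b, from which he can compare the areas πab. Thicker fibrils, bundles, phase separation or a sharp repeat of about 2 nm in the heated gel would be secondary evidence of repacking.

Until then, the report should read: "Heating gives a different packing, possibly with sheet stacking at 5.8 Å, and β-sheets cannot be ruled out." If the band and fibrils are confirmed, he can describe differently packed β-sheets. Without the band, he should weigh other conformations, because the line alone does not demonstrate sheets. The stacking interpretation is drawn by analogy from few peptide families, so it should stay provisional unless he tests it on an aligned specimen.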